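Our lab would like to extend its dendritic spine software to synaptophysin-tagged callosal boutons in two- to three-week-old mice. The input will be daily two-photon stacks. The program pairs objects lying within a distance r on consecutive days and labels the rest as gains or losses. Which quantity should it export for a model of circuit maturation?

Start with N₁ puncta in a fixed volume. If G form and L disappear, the next count is N₂ = N₁ + G − L.

Some developing callosal puncta, including large ones, move within minutes. Let M survivors relocate beyond r, remain inside the volume and go unmatched. The program reports G + M gains and L + M losses, so

apparent turnover = (G + L + 2M)/(N₁ + N₂).

The daily size of M has not been established. Subtraction, however, cancels it:

(G + M) − (L + M) = N₂ − N₁.

Net change therefore needs no pairing. Splits and merges still alter the count, so it describes puncta rather than synapses. Calculate D = N/volume with fixed settings, average in three-day bins, and take 100 × (D₂ − D₁)/D₁.

To test pairing, give the program the first and last stacks of 30-minute movies, sampled every 30 seconds at both age extremes. The intervening frames reveal which reported events are moves, splits or merges. Enable turnover output only if these false events are negligible, and remain so over several hours. Until then, export net density change to the model.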